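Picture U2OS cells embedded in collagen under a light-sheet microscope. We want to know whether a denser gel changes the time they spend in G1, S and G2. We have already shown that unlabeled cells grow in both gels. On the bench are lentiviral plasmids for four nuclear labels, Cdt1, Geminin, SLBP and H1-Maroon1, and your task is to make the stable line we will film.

Three of those signals, Cdt1, Geminin and SLBP, are enough to tell you where a cell is in interphase. Keeping the fourth seems harmless, but permanent H1-Maroon1 expression can put a brake on U2OS division. So delete it before you package the virus. The evidence is modest, so compare your line's growth with unlabeled cells.

And when you sort, take your G1 cells from the Geminin-low population with middling Cdt1 and SLBP. The ones glowing hardest in both are often resting or senescent, and you could film them for days without seeing a division.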